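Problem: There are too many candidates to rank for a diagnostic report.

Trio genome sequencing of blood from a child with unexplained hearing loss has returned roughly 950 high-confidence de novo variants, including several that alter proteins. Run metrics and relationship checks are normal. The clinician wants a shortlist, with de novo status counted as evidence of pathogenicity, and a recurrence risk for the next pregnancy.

Likely cause: A blood clone in one parent has deleted a segment, making transmitted variants appear new despite passing filters. Ranking them now could assign low recurrence risk to an allele with a 50% chance of transmission.

Action: Display all calls by chromosomal location. Where they bunch together, inspect both parents for loss of heterozygosity and sparse alternate reads. If either shows this, withhold de novo status throughout that interval and genotype the candidates in that parent's non-blood tissue. Confirm that the count elsewhere suits the parental ages, then rank the variants.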